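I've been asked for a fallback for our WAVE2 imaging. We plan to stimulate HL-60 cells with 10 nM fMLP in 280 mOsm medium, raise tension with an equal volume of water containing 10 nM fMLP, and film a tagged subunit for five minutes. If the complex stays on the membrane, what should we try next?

Diluting away the attractant is the obvious worry, but the water carries the same concentration.

What we haven't established is that the treatment changes the thing it is meant to change. A system that regulates itself can cancel a modest challenge, leaving everything downstream undisturbed. Persistent WAVE2 could therefore make us blame the reporter, or call the complex insensitive to tension, without having tested either.

These cells can hold their tether force and polarity at 140 mOsm, perhaps through membrane reserves or volume regulation, whereas 70 mOsm raises tension and abolishes polarity. Findings vary between labs, so I need to check ours.

My next move is a dose series of one, two and three volumes, reaching 140, 93 and 70 mOsm with fMLP constant. I'll look for loss of leading edges, then measure tether force in the same cells before and five minutes after dilution. We'll repeat the WAVE2 movies at the mildest dose that reliably increases it.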